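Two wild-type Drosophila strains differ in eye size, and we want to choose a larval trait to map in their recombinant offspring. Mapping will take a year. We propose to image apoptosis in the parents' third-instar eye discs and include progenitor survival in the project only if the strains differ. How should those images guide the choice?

A positive pixel appears when tissue is dying and its label exceeds our threshold. The positive fraction is therefore roughly F = sD + b, where D is the dying fraction, s is detection efficiency and b is background.

With similar s and b in both strains, their difference is ΔF = sΔD. If s is near zero, the strains look alike whatever their true difference. Cleaved Caspase-3 can miss baseline death in just this way, and a bright induced-death control does not establish s for normal discs. We could thus discard a relevant trait, since suppressing progenitor death makes eyes larger and more variable. Each term suggests a step.

1. Above all, find a marker with useful s. Cleaved Dcp-1 can display a band just anterior to the furrow where Caspase-3 looks empty. Stain siblings from each strain with Cell Signaling Dcp-1 (Asp216, 1:200) or Caspase-3 (D175, 1:500). Use separate discs for these two rabbit antibodies, and include induced-death controls.
2. Measure F consistently. On confocal maximum projections, divide Dcp-1-positive area anterior to the furrow by total anterior area, holding microscope settings and threshold constant.
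3. Show that F follows D. Check that the threshold captures visible signal and that inducing anterior death raises F.
4. Show that F is more than b. Drive reaper/hid/grim RNAi with optix-GAL4. Signal requiring these genes should almost disappear compared with driver-only discs.
5. Estimate ΔF and its uncertainty from replicate discs.

Does changing antibody guarantee a usable s? It does not. The two markers have been compared only by appearance, and while some laboratories see natural death near the furrow, others get scarcely any Dcp-1 signal.

If both markers are blank despite good positive controls, D remains unknown, so try TUNEL before discarding the trait. If validated signal differs reproducibly between the parents, include progenitor survival in the mapping.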